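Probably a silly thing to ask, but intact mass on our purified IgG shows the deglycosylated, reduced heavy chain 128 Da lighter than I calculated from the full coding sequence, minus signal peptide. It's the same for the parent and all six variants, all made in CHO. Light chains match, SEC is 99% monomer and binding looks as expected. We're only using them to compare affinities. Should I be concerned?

No, this is almost certainly loss of the heavy chain's C-terminal lysine, which removes 128.17 Da. Carboxypeptidase activity in CHO cultures routinely clips it, often nearly completely, which explains the same shift in all seven antibodies. The residue is at the far end of the Fc and doesn't affect antigen binding, so go ahead with your affinity comparisons.

Just confirm that the sequence you used ends in lysine, then recalculate without it. A small peak 128 Da above the main one would simply be unclipped chain. For your records, "consistent with C-terminal lysine clipping" is enough, and you don't need peptide mapping for this purpose.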